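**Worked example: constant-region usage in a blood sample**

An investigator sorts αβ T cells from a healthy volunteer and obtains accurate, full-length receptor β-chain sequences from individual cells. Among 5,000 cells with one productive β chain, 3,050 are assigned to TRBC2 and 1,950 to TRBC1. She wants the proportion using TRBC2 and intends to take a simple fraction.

TRBC2 undercounting arises in cytometry when a weak stain, as SAM.2 can be, leaves positive cells in the background. Normalizing to single positives retains bias. Because antibody results differ among laboratories, cytometrists should validate dual TRBC1/TRBC2 staining locally, especially for patients, and reserve TRBC1-negative estimates for healthy cells with two clean peaks.

Here, each chain was identified from its sequence, so anti-TRBC2 binding plays no part. The simple fraction applies: 100 × 3,050 / 5,000 = 61% of the cells with one productive β chain use TRBC2.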